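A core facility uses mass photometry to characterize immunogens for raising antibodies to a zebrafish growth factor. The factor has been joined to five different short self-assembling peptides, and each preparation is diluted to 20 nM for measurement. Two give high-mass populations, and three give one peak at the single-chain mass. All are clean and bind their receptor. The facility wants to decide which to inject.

Each count arises when a molecule or complex lands on glass, so the histogram shows what survives dilution. For a reversible pair, [dimer]/[monomer] = [monomer]/Kd. With a Kd of 20 µM, for example, that ratio would be about one in a thousand here. Crowded tissue might favor association, although this explanation is unproven. It follows that a single-chain peak cannot exclude a better immunogen. Include such fusions in the injections, treating slower receptor release or longer lymph node residence as tentative encouragement, and compare titers with unfused factor at matched dose and adjuvant.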